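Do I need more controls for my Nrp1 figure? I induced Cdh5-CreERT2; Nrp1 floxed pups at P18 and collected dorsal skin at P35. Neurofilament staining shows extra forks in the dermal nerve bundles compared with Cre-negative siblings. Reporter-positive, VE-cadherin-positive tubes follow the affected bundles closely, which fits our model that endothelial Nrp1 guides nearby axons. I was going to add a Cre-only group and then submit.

**Accepted answer:** Adding Cre-only mice is the standard check for Cre toxicity, but it cannot reveal which recombined cell caused the forks. Some of your tubes may be the nerves' own sheaths. Perineurium is tubular, stains for VE-cadherin and is targeted by Cdh5-CreERT2.

Costain for CD31 and view individual optical slices. A CD31-negative wall with axons inside is perineurial. Then collect reporter-positive cells and ask whether the Krt19-positive, Pecam1-negative fraction normally expresses Nrp1 and loses it after tamoxifen.

If so, the experiment you need is a second driver. An endothelial conclusion takes one demonstrated to leave perineurium untouched. For the converse test, use Krt19-CreERT, which misses skin vessels, and count forks per labeled nerve against reporter-bearing controls. Keep hair stage equal and confirm that the follicles, also targeted, remain normal. Extra forks would support a sheath role, but their absence could reflect patchy deletion.

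Limited evidence from Alk1 shows that perineurial receptor loss can affect branching, which makes this worth testing for Nrp1. For now, put "Cdh5-expressing cells, including endothelial and perineurial cells" in your legend.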